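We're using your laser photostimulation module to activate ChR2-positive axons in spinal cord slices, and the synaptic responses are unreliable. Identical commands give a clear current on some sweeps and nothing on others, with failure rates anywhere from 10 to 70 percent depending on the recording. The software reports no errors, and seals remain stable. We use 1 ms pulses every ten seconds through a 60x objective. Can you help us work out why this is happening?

The most likely cause is stimulation near the axons' spike threshold. A 60x objective makes a tiny spot that covers little ChR2, so slight drift or power variation can turn a success into a failure.

Test this in one cell by increasing power in steps, with about 20 sweeps each, then trying 2 to 5 ms pulses. If failures drop and latency tightens, work at about 1.5 to 2 times threshold for that site. At some synapses, barely activated terminals may also give undersized currents, so check that success amplitude has leveled off before measuring input strength. Enlarging the spot, using a lower-power objective or targeting brighter axons should also reduce failures. If failures increase during a run, allow 30 seconds between pulses.

If failures persist at high power, you may be seeing normal release failures from one or a few synapses. Try paired pulses 50 to 100 ms apart, or raise calcium to 4 mM. Improvement suggests low release probability. Responses that stay late and variable at high power and also fail during a 1 Hz train suggest a polysynaptic route.

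An error-free log doesn't confirm light delivery, so also record a photodiode under the objective for 50 pulses at your usual settings, after warming up the laser. Missing or uneven pulses implicate the laser, shutter or trigger. If the laser is running near its minimum output, run it higher and attenuate with a neutral density filter. If pulses remain uneven, send us those traces and your settings, and use widefield illumination meanwhile if available.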